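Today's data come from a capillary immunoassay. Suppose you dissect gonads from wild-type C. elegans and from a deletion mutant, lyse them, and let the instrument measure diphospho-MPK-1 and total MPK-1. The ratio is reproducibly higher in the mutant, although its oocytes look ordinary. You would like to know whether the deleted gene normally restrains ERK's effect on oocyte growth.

That ratio cannot tell you, because lysis erased the location of the signal. Ras-driven small oocytes are attributed to premature activation in early pachytene. Activation in the loop alone is insufficient, yet both feed the same peak.

Remember rskn-1. Losing it adds phospho-MPK-1 to the loop, but suppresses activated Ras and enhances weak mpk-1. Perhaps RSKN-1 both relays the signal and damps it, although that is unproven.

So go back to intact gonads. Prelabel each genotype with a different marker antibody, stain them together, and image one slide at wild-type exposure. Score early pachytene, midpachytene, the loop and proximal oocytes separately.

Then comes the deciding experiment. Cross your deletion into activated let-60 and weak mpk-1, and measure oocytes in all genotypes at 20 and 25 °C. Losing a restraint should worsen the small Ras oocytes and relieve the large mpk-1 oocytes. The reverse means your gene promotes this output.

And please don't calibrate the instrument with lip-1 as your high-signaling standard. Labs disagree on which way its loss moves germline signaling, so it needs its own regional staining and output tests.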